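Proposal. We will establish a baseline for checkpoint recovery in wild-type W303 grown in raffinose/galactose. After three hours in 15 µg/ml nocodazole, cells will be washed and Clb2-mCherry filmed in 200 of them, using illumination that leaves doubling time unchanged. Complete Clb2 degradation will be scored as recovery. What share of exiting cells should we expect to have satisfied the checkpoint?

Review. Light damage is an unlikely problem, given the unchanged doubling time.

My concern is that the score records an outcome with two possible histories. A block may lift because its cause has gone, or collapse when only a little of that cause remains, and everything downstream can look alike. Here the block comes from unattached kinetochores. As they become fewer after washout, chance fluctuations probably switch APC/C on ahead of the final attachment. The proposal would count all such cells as recovered.

Expect only about two in five fully degrading cells to have satisfied the checkpoint. Slippage stays common after the drug is removed, so Clb2 loss demonstrates APC/C activation and nothing more. Please measure your own fraction by filming Mad2-GFP alongside Clb2, beginning in G1. Take 1.1 times the highest G1 localization index as the cutoff, count a cell as recovered only if it is below that at degradation onset, and confirm that nearby cutoffs give the same conclusion.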